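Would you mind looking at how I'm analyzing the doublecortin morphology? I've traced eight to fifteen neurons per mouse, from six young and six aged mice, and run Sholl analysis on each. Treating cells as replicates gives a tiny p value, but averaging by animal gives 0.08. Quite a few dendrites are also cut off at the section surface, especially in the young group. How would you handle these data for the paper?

I'd treat the mouse as the experimental unit and report the result as inconclusive. The tiny p value is pseudoreplication, because cells from one mouse aren't independent. Deal with the truncation first, since it probably shortens the young arbors most and could mask an age difference.

1. Set one inclusion rule and apply it blind to age, such as somata in the middle of the section with no major branch cut. Report exclusions by group, because dropping cut cells also selects against large arbors.
2. Compare cells at a similar stage, such as those with dendrites reaching the molecular layer if this is dentate gyrus, since age can shift the maturity of the doublecortin population.
3. Fit a negative binomial mixed model to the intersections, with age, a spline for radius and their interaction, and random effects for mouse and cell within mouse. Animal means of total length or Sholl area are a valid simpler option, and will probably give a similar answer.
4. Plot each mouse, and give the effect size with its 95% confidence interval.
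5. Show sensitivity analyses using all cells and only the inner radii, where truncation is minimal.

If too few intact cells remain, reconstruct across adjacent sections or use sections around 100 µm thick. For more power, additional mice will help much more than additional cells.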